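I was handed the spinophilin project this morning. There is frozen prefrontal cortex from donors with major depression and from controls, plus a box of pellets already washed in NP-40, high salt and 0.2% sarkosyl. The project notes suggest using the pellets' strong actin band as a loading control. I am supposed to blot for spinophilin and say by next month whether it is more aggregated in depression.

That strong actin band bothers me. Spinophilin binds F-actin, so these pellets probably hold plenty of normally bound protein. If patients lose some of it, I could see a substantial drop even while scarce aggregates become more common.

I need to return to the tissue. I'll pilot cold sequential washes with 0.5% Triton, 1.6 M sucrose, 1 M NaCl with DNase for 16 hours, and finally 0.5% sarkosyl. After the lysis stage, spins will be 130,000 × g for 45 minutes. Just adding sarkosyl to the old recipe might not do it. I'll adjust until actin is undetectable and a known aggregate, such as tau from Alzheimer's cortex, still shows. I need both, though I expect some aggregate loss.

Then I'll run total, mild and stringent fractions for each donor, scoring faint stringent bands blind as present or absent. There is little evidence on how widely this reversal occurs, so I'll check whether positive donors really have weaker mild pellets. Until then, a decrease only suggests less cytoskeleton-bound spinophilin, and aggregation stays open.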